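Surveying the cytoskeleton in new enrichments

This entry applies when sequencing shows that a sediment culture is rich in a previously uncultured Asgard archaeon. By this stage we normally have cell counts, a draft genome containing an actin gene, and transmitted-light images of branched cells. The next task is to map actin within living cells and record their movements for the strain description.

Performance in eukaryotes does not predict which probes label Asgard actin.

1. Try original SPY650-FastAct first, because it stains Lokiarchaeum, where FastAct_X and SiR-actin hardly register.
2. Incubate anoxically at 1:1,000 for a minimum of three hours, as shorter times are unvalidated. Image at 640 nm.
3. Test other probes and doses, since our starting point reflects a single species. Keep the lowest concentration that shows moving protrusions.
4. Map actin in stained cells, but time movements in unstained ones by phase contrast, because FastAct can roughly halve protrusion growth speed.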